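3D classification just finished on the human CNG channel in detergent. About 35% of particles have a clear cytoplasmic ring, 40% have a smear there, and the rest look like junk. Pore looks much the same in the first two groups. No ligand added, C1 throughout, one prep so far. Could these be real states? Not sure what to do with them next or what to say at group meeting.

They could be, but my bet is one closed state with a mobile cytoplasmic ring. The nucleotide-binding domains are often flexible without ligand, and your matching pores fit that. The alternatives are damage from detergent or the air-water interface, sorting by particle quality, and proteolysis.

First, drop the junk, refine both groups separately, and compare their viewing directions, ice thickness, gates and C-linkers. If the smear tracks thin ice, try thicker ice or a support film. Run leftover protein on a gel too, and strengthen the protease inhibitors if it's clipped.

Then pool both groups, align on the membrane domain, and classify without alignment using a soft mask around the ring (try four to six classes, T around 20). Repeat to check that the classes reproduce. Follow with 3D variability at about 8 Å, using C4 expansion to examine individual subunits. An intact ring in several positions would support motion.

For the second prep, freeze apo and ligand grids side by side, using about 2 mM cGMP. Ordering with ligand would suggest functional flexibility. If both stay smeared, try nanodiscs.

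At group meeting, I'd say: "In one apo prep, the ring is ordered in about half the usable particles, with no obvious pore difference. Flexibility is our working explanation, and we're testing it with cGMP." Avoid presenting the percentages as state occupancies.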